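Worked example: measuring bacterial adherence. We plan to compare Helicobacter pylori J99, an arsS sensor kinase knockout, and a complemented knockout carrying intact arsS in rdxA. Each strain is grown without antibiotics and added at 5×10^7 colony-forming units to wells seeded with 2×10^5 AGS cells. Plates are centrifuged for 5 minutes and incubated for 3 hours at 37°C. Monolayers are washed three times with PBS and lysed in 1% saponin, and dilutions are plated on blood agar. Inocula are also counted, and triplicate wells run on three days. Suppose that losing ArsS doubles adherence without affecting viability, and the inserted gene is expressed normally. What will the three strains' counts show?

The knockout should yield about twice as many cell-associated colonies as J99, and the complemented strain should return to about the J99 level. Each count is divided by that strain's measured inoculum, so differences in starting numbers are corrected. If, for illustration, 2% of J99 were recovered, that would be 1×10^6 colony-forming units per well, against about 2×10^6 for the knockout and 1×10^6 for the complemented strain.

The complemented strain does carry a second change, because the insertion disrupts rdxA. Could that lower adherence and imitate rescue? To do so, losing rdxA would have to roughly halve attachment or recovery by itself. The gene encodes a cytoplasmic nitroreductase that activates metronidazole, and its loss mainly makes the bacteria resistant to that drug. It is not an adhesin, and it is a routine insertion site because cells grow well without it. No metronidazole is present during growth or attachment, and centrifugation brings all three strains onto the monolayer alike. There is no good reason to expect an rdxA effect anywhere near twofold.

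The expected pattern therefore holds. Averaging the triplicate wells within each day and comparing across the three days should give relative adherence of about **1 for J99, 2 for the knockout and 1 for the complemented strain**. The return to the wild-type level attributes the extra adherence to loss of ArsS.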